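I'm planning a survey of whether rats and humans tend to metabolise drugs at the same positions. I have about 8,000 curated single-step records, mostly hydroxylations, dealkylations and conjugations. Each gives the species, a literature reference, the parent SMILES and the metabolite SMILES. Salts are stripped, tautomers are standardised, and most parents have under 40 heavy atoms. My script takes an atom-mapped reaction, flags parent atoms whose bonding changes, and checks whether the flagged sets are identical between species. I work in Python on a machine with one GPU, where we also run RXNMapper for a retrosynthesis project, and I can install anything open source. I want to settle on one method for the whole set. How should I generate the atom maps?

Look first at how much changes in one of your records. A hydroxylation adds one heavy atom, a dealkylation removes a fragment, and a conjugation attaches a group to an otherwise intact parent. In a molecule of thirty atoms, usually only one or two change their bonding. Mapping is therefore mostly a matter of overlaying two nearly identical graphs.

RXNMapper is already installed and would finish in minutes. However, it learned from synthetic reactions, whereas your records omit the oxygen and conjugate donors, and it does not guarantee the fewest bond changes. Your comparison is unforgiving, because one swapped pair of atoms adds false flags. An error rate of just a few percent would affect a few hundred records, and those errors would enter the very sets you are comparing.

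A maximum common substructure search directly preserves the unchanged skeleton. Its usual drawback is running time, but closely related molecules under 40 heavy atoms generally take well under a second. Even a full second each comes to little more than two hours, so the GPU offers no important advantage.

Could that search mislead you? Salts and tautomers are already dealt with. Strict bond matching would stumble when an alcohol becomes a ketone, but you can match by element and connectivity, then let your script detect changed bond orders. Rearrangements may defeat a connected overlay, but they should be a small minority here.

Symmetry is likely to be much more common. The two methyls of a dimethylamine, or the two ortho carbons of a phenyl ring, are equivalent. Any mapper can choose either, so raw atom numbers could make identical chemistry look like a species difference.

I would use RDKit's maximum common substructure search throughout, matching elements, relaxing bond orders, allowing partial rings, and choosing the overlay with the fewest bond changes. I am fairly confident that it fits these data better than a learned mapper. As precautions, compare flagged sites on one canonical parent with symmetry-equivalent atoms treated as the same, and inspect by hand any record that times out or flags more than about four atoms.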